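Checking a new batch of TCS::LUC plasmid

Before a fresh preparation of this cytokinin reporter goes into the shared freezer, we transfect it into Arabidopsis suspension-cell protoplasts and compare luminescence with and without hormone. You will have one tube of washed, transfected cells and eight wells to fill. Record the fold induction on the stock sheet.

1. Rest the cells for about six hours, and assay that day. Overnight, background rises enough to obscure most reporter induction, although endogenous genes remain inducible.
2. Plate with 200 µM D-luciferin and monitor for one hour to confirm matching baselines.
3. Give four wells 1 µM trans-zeatin and four solvent. Read straight away to catch the early rise, then divide treated by mock curve area.
4. If wells are bright but barely induced, shorten the rest before rejecting the DNA. Previously accumulated enzyme is the likely cause, and the best timing may vary between cultures.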